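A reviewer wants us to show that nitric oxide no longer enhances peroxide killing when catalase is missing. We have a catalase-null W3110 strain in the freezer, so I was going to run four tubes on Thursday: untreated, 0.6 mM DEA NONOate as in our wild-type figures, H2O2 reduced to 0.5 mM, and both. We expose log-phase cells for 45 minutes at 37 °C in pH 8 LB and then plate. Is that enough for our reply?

Those four tubes would probably show no enhancement, and you would wrongly tell the reviewer that catalase is the sole target. NO also promotes Fenton damage by shutting down respiration, an effect already complete at around 0.03 mM donor. Going up to 0.6 mM pays off in wild type by disabling catalase. In the null strain, the surplus mainly adds protection, which can offset the respiratory effect.

First, and above all, add tubes with 0.06 mM donor, alone and with your 0.5 mM H2O2, which by itself should be roughly bacteriostatic. Do so even if this donor dose looked unimpressive in wild type.

Second, fill out sixteen conditions, with donor at 0, 0.06, 0.15 and 0.6 mM and peroxide at 0, 0.25, 0.5 and 0.75 mM. In the 0.5 mM row, the two low donor doses should sensitize, while the top one does little. Under severe peroxide killing, the top dose may even rescue cells.

Third, check delivery, which varies with pH and gas loss. If you can measure oxygen uptake, locate the lowest dose that abolishes it and cover a roughly fivefold range upward.

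Fourth, score every combination as I = log10[S(both) / (S(donor) × S(H2O2))], where S is the fraction surviving. Scores below zero mean sensitization, and those above mean protection. Show the reviewer I against donor dose, since it may fall and then climb, and a lone zero can be cancellation.

Fifth, confirm the route with further deletions in the null strain. Low-dose sensitization should almost vanish without fre. Without both ndh and nuo, cells should be hypersensitive to peroxide and protected by low and high donor alike.

Claim no detectable remaining target only if nothing in the grid sensitizes. Keep the reply modest, too. Support for this picture is limited to one background and medium at unphysiologically high peroxide, and how NO protects is unsettled.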